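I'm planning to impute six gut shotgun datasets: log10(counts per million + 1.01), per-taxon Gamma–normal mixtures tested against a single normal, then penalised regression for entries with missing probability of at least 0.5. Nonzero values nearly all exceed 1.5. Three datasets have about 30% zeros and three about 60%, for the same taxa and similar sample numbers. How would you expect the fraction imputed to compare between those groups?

A zero becomes log10(1.01), or about 0.004, while almost everything else sits above 1.5. Each taxon therefore has a sharp spike at the floor, a wide gap and then a broad hump. The mixture should comfortably beat a single normal for most taxa, with the Gamma taking the spike and the normal taking the hump.

Would the arbitrary 0.5 cutoff affect the comparison? It would if many entries had intermediate probabilities, but those would have to lie where the components overlap, and you have almost no data there. Zeros should score near one and nonzeros near zero, so using 0.3 or 0.7 would select practically the same entries.

That means nearly every zero gets flagged, including true absences, and the imputed fraction essentially tracks sparsity. A few taxa with too few nonzero values to fit may be skipped, trimming the total a little. I'd expect roughly 30% of entries imputed in the first group and roughly 60% in the second, so about twice as many in the sparser datasets.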